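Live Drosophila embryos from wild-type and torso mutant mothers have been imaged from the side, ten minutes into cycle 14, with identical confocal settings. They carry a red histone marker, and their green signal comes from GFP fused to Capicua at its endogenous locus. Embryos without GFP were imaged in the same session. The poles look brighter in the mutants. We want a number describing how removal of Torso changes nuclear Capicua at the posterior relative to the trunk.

Begin with what produces the light. A lipid sensor reports its target indirectly, through binding. Strongly expressed GFP:Grp1[PH], for example, can stay enriched at the poles without Torso, possibly by binding other lipids, so comparing PIP3 calls for membrane-to-cytoplasm ratios in single buds aligned on mitosis. Here, GFP is part of the very protein being measured. Nuclear fluorescence tracks nuclear Capicua, and the ordinary pole-to-trunk ratio is appropriate.

1. Write the mean intensity of a nucleus as I = kC + B. Here C is the concentration of tagged Capicua, k is the signal per unit concentration, and B is detector offset plus autofluorescence. This holds provided that pixels are not saturated.

2. Estimate B from matching regions in the embryos without GFP. Subtracting it leaves I − B = kC.

3. Segment nuclei in the histone channel, so that those with little Capicua are still counted. Use the same regions in every embryo, such as the last tenth of its length and a band at its middle.

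4. Choose nuclei at similar optical depth and correct any uneven illumination. This makes k approximately equal in the two regions.

5. Average the nuclei in each region and divide: R = (I_pole − B_pole)/(I_trunk − B_trunk). Because k cancels, R estimates C_pole/C_trunk. A value near one means little posterior depletion, while a value near zero means strong depletion.

6. Calculate one R per embryo, since nuclei sharing an embryo are not independent. Inspect the trunk values too, to see whether the denominator differs between genotypes.

7. Plot the embryo values and compare the groups with a Mann–Whitney test. The images are already matched for stage.

A higher ratio in the mutants can be read at face value. Torso signaling normally removes Capicua from terminal nuclei, and without that signal, more of it remains there.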